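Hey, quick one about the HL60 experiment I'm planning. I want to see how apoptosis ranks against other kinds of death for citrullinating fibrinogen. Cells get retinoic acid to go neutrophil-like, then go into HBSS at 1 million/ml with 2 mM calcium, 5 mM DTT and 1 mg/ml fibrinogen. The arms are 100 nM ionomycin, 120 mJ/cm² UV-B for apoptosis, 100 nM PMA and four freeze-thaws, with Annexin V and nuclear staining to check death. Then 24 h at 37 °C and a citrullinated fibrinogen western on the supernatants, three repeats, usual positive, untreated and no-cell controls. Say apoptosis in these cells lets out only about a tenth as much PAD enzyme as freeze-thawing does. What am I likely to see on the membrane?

My first thought is that the apoptotic arm differs from the freeze-thaw arm in having been irradiated, and the untreated control won't cancel any UV damage to PAD. To explain a tenfold gap by itself, though, UV would have to destroy about 90% of the activity. A dose of 120 mJ/cm² triggers apoptosis through DNA damage and signalling, whereas directly inactivating most of an enzyme generally takes much more. The DTT also limits reversible oxidation of the catalytic cysteine. I'd allow for a modest loss, which wouldn't alter the ranking.

Next I wonder whether the shared 24 hours really cancels. If freeze-thawed cells exhausted the antibody's target sites early, a tenth as much enzyme could catch up. But a million cells per ml probably supply roughly nanomolar PAD or less, against about 3 micromolar fibrinogen with many modifiable arginines, and PAD loses activity during prolonged incubation. Catching up would require the freeze-thaw reaction to finish within the first few hours, which seems unlikely. Apoptotic cells also release their enzyme later, giving it less time to work and widening the gap. Secondary necrosis could add enzyme, but I take your tenth to include that.

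So I'd expect strong citrullinated fibrinogen bands after freeze-thaw, somewhere in the 50–70 kDa region on a reducing gel depending on the antibody, and a faint or undetectable signal after UV-B. The UV-B lane may be hard to distinguish from untreated cells, some of which will die during a day in this buffer, while the no-cell lane should be essentially blank. Ionomycin and PMA will probably give signal to the extent that they rupture the cells, although your assumption doesn't fix their order. Apoptosis should rank well below freeze-thaw, and a dilution series of the freeze-thaw supernatant will show how close the signal is to a tenth.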